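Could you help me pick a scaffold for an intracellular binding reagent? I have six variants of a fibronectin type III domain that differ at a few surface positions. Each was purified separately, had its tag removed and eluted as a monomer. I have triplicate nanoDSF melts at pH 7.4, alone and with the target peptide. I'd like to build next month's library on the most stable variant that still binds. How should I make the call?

The usual approach is to take the highest Tm as purified, but that may reward whichever preparation captured the most stray metal. Surface residues can hold zinc through chromatography, lending stability that your library may not inherit. I can't say how likely that is, so check before committing.

Keep half of each variant untreated. Gently mix the other halves, the buffer and the peptide stock, each separately, with washed, pH-equilibrated Chelex at about 50 mg/mL for one hour. Untreated peptide could undo the cleanup. Take off the resin, use metal-free tubes, and remeasure pH and protein concentration. Run both sets in triplicate, with and without peptide, at one concentration and ramp rate.

Wherever untreated Tm exceeds treated Tm beyond the scatter, look for a similar drop with 1 mM EDTA, no further drop on retreatment, and a rise with one equivalent of the suspected metal. Without that rise, consider damage or a different metal.

Then rank by treated Tm, and choose the highest variant that treated peptide still shifts.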